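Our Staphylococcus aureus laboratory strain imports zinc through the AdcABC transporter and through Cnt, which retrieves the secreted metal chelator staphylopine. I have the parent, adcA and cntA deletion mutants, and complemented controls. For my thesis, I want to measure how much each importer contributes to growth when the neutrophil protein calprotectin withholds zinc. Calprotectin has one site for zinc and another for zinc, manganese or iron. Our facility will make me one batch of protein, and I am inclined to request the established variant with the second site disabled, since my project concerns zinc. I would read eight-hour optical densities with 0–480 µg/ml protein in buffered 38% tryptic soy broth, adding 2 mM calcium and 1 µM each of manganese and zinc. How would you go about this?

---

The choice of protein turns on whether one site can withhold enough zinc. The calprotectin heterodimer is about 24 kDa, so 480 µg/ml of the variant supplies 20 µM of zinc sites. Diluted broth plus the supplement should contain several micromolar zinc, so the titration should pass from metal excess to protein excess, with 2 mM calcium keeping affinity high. Yet capacity cannot be the whole decision, because the disabled site also holds manganese and iron. Would the importers share the work in the same way with those metals left free? AdcABC captures zinc directly, whereas Cnt relies on a secreted chelator that other metals might occupy. The adcA mutant depends on that chelator, so the variant could handicap it in a way that native calprotectin does not.

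That is only grounds for suspicion, and the outcome had to be measured experimentally. An adcA mutant can lag with the zinc-only variant while matching its parent with wild-type protein. The evidence is narrow, and interference by the freed metals remains an inferred cause.

Request wild-type calprotectin and keep your medium, dose series and complemented controls. Express each strain's growth relative to its own protein-free wells, then compare it with the parent, checking that the doses span weak to strong inhibition. I am confident that this better measures each importer's contribution against the protein neutrophils make.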